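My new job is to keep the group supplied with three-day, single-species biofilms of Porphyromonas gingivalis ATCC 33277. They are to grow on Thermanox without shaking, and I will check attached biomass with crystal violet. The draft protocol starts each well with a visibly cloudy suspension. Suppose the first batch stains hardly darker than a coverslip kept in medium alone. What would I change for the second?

Almost anyone would add more cells, since the organism grows slowly and each feed throws some away. I need to resist that, because heavier seeding of this strain on these coverslips can leave less biofilm, or none. The density at which that starts isn't established, so I cannot judge the draft by its number. I need a direct comparison.

I would wash one 48-hour culture once in PBS and split it between two sets of replicate coverslips, one at the draft density and one at a final A600 of 0.01, which gives a clearly stainable film in three days. Both get pre-reduced brain heart infusion with hemin and menadione, 72 anaerobic hours, a daily exchange of about three-quarters of the medium, and a single gentle PBS rinse. Then I stain and subtract the medium-only reading.

If the cloudy start yields clearly less stain, the effect applies in our wells, and moving to 0.01 is the first fix to try. Batch two will therefore be this comparison, ahead of any increase.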